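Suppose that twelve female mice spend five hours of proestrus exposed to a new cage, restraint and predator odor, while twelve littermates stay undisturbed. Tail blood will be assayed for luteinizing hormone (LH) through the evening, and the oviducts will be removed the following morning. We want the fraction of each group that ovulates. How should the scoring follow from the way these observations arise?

The usual approach punctures the ampulla and counts an empty one as failed ovulation, which assumes that every released oocyte is still there.

Oocytes leave the ovary, enter the ampulla and later travel toward the uterus. Their position at dissection therefore depends on both release time and transport speed, and so:

Oviduct count = ampullary count + count further down.

In undisturbed, untreated mice collected about 16 to 17 hours after the expected LH peak, the last term is zero. In most stressed mice without a detected surge, both terms are zero. Occasionally, however, such a mouse has oocytes only further down. Very few have been seen, and your cohort may contain none, but a zero in the first term cannot establish a zero total.

It follows that you must measure the second term. Confirm cumulus-enclosed oocytes in the controls' swollen ampullae, then tease open the entire oviduct wherever an ampulla is unswollen or empty. Either early release or faster transport could explain lower oocytes, so report them separately, with timing unconfirmed. Score ovulation as undetected only when both oviduct totals are zero.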